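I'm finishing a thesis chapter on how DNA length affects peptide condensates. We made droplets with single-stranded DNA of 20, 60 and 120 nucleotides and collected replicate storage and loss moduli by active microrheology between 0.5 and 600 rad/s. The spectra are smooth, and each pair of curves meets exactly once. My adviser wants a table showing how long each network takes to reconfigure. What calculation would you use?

Tabulate the slow relaxation time of a Burgers model. Fit storage and loss moduli simultaneously as the real and imaginary parts of G* = iωη₀/(1 + iωτ₀) + iωη₁/(1 + iωτ₁), keeping all parameters nonnegative and τ₀ < τ₁. List τ₁ with its bootstrap uncertainty, plus τ₀ and η₀/η₁. Measure lower frequencies if τ₁ remains loose.

Simply inverting the frequency where the curves meet is unsafe, even with a single crossing. Above a viscosity ratio η₀/η₁ of about 0.25, that number sits closer to the conformational time τ₀, understating reconfiguration and possibly misordering your DNA lengths.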